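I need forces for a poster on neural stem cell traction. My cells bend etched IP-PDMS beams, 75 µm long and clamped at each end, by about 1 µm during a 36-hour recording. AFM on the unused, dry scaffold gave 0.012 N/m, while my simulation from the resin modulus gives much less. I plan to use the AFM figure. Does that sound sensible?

Repeat the AFM measurement in medium first, pushing sideways at midspan through 1 µm, and read your forces from that curve. Liquid alone can soften these beams roughly sixfold, whereas incubation for your 36 hours should change little else.

If the poster can't wait, report about 2 nN instead of 12 nN, labelled provisional because the factor is unverified for your design.

Keep the simulation out of the conversion, even as a correction factor. Without prestress, models can underestimate immersed stiffness three- to eightfold.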